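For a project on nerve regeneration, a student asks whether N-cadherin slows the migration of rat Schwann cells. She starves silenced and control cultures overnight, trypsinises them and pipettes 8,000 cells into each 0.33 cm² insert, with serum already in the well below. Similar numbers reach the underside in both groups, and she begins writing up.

Question 1: What would a quick verdict of "no effect" get wrong?

It would assume that the controls had N-cadherin junctions. Trypsinisation separated the cells, low density kept them apart, and serum drew them through immediately. Both groups could therefore travel as single cells, hiding any restraint from contacts.

Question 2: How should she redo the assay?

She should let contacts form before applying the gradient. At 120,000 cells/cm², each insert needs roughly 40,000 washed cells. These spend 12 hours on the membrane with no serum, insulin or IGF1 above or below. She then transfers the inserts to 10% serum, fixes 6–24 hours later depending on cell speed, and divides silenced counts by matched control counts.

Question 3: What would make the new answer credible?

Schwann cells may differ from the melanoma cells behind this approach, so she must see viable controls with N-cadherin at their borders at transfer. She should also vary density and settling in both groups, with starvation time equal. Restraint that depends on contact should fade in sparse or unsettled cultures.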